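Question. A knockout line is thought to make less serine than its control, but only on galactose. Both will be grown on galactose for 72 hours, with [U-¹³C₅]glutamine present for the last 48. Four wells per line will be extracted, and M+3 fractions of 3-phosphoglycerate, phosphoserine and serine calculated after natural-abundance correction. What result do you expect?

Model answer. Naturally occurring ¹³C might seem a concern, but the correction removes its contribution.

More important, the tracer belongs to the medium yet lies far from the pathway being tested. A product can be no better labeled than the material it is made from, so when little label arrives, working and blocked pathways look much alike.

Here glutamine will put little ¹³C into 3-phosphoglycerate, even in two days. I expect faint serine labeling in both lines, and a real defect could be dismissed as noise.

The tracer need not be something the cells were grown on, because a block built up over days can outlast minutes of glucose. After 72 hours in unlabeled galactose, spike concentrated [U-¹³C₆]glucose into the existing medium and quench separate wells at 10 and 30 minutes. Confirm that 3-phosphoglycerate is well and similarly labeled in both lines. Lower M+3 fractions of phosphoserine and serine in the knockout would then indicate a block beyond that precursor.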